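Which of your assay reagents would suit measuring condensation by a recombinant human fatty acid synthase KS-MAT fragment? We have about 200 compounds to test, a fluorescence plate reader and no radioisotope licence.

I'd use CPM, a dye that fluoresces on reacting with released CoA, though I can't confirm catalogue availability here. Your fragment also needs holo-ACP.

1. Start with 50 to 200 nM KS-MAT, 10 to 20 µM human holo-ACP and 20 µM each of acetyl-CoA and malonyl-CoA, at pH 7 without DTT or mercaptoethanol.
2. Screen at 10 µM compound and stop within the linear range. Only then add 50 µM CPM, since it inactivates KS. Read at about 390 nm excitation and 470 nm emission.
3. Subtract a KS-inactivated control, such as cerulenin-pretreated enzyme, because ACP thiols and MAT transfer also give signal.
4. Retest hits against CoA alone to catch interference.

CoA release is indirect, so confirm hits, or rescue a weak signal, by coupling to FabG and following NADPH fluorescence.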